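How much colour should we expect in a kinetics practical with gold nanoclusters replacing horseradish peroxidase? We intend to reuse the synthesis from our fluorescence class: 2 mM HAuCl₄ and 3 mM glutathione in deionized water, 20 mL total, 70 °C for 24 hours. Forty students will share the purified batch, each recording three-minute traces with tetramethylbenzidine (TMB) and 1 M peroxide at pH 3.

Your synthesis has earned its reputation in a class that measures a different property. Reliability of that sort doesn't automatically transfer, since the conditions under which a particle forms can favour one behaviour and leave another feeble.

The condition at issue isn't even written in your recipe: those ingredients settle at around pH 2. I can't give an absolute absorbance without knowing your dilution, but expect much shallower traces than the same gold could produce. Students using the lowest concentrations may struggle to separate their slopes from the blank, and go home believing that the clusters hardly catalyse anything.

It happens that growing glutathione-gold clusters at pH 10 makes them around 30-fold faster with TMB. Nobody has pinned down why, and the two products are similar in size and ligand content.

Leave room in your 20 mL for 280 µL of 1 M NaOH. Add it after the glutathione and before heating, and check that the pH is about 10. Afterwards, exchange three times into phosphate-buffered saline using 10 kDa filters. Rehearse the practical once, diluting the clusters if the 652 nm trace bends early. Keep the students' cuvettes at pH 3, because the base belongs only in the synthesis.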